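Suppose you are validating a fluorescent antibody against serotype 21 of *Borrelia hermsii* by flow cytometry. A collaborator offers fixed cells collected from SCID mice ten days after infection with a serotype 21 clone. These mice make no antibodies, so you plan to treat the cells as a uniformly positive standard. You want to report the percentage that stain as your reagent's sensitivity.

That percentage could blame your reagent for cells that no longer carry its target. Serotype switching is spontaneous, and without antibodies the variants accumulate alongside the founder. By day 10, expect mixtures in material from most mice. Ask for cells collected as early as yield allows. Have each sample's vmp expression locus amplified, digested and sequenced beside the inoculum, and set aside samples with extra bands or overlapping peaks. Day 3 is worth trying, but its support comes from immunocompetent mice, so check it by typing serial SCID samples.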